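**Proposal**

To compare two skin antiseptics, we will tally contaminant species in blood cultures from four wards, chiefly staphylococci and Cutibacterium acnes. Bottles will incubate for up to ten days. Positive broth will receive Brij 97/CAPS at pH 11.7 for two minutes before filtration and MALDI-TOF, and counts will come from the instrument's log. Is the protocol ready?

**Review**

Not every disappearance will necessarily be the antiseptic's doing, because a second destructive treatment precedes your count. Reagents meant to dissolve one thing often dissolve susceptible bystanders. In microscopy, detergent used to admit antibodies can wash a protein off the edge of parasite cysts, making it seem to have left naturally.

Your lysis buffer could likewise erase a species from both arms. An antiseptic that controls C. acnes poorly might then look as good as one that controls it well.

Please revise before starting. This buffer and filtration can leave C. acnes unidentifiable, reportedly by breaking the cells so that they are not retained. Wall type is an unreliable guide, since this organism's wall is thick. The problem is not seen everywhere, so run seeded blood bottles for every species in your tally, with Escherichia coli as a control, and confirm that their colonies identify. Subculture all positive bottles from untreated broth, including anaerobically, and base your C. acnes counts on those colonies.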